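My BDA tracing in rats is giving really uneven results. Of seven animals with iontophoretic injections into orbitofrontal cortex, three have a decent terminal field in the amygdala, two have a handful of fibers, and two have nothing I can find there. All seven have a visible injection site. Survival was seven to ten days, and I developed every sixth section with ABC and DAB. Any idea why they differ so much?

My best bet is injection placement, since amygdala projections vary considerably across orbitofrontal cortex. Plot all seven sites on atlas plates against their results, then consider these in order:

1. The weak cases may have hit a different subregion or layer. Rostral and ventral orbital sites generally label less than caudolateral ones, so reuse your successful coordinates.
2. Uptake may have been poor despite a visible deposit. Check mediodorsal and submedius thalamus: strong labeling implicates placement, while weak labeling suggests uptake. Try 10% BDA 10,000 MW, 20 to 30 µm tips and 5 µA, seven seconds on/off, for 15 minutes.
3. Staining or sampling may have missed sparse fibers. Develop spare series alongside a good case, using 0.3% Triton and nickel-DAB.

Your survival time is fine.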